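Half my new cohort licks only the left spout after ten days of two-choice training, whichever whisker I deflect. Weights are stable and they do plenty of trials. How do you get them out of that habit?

Make the left-only strategy stop paying, because at present it earns half the rewards for no effort. First check the right spout, since several mice choosing the same side suggests a rig asymmetry. Weigh 100 drops from each valve, confirm that both sensors register light licks, and check that the spouts are equidistant.

If the hardware is fine:

1. Run a session of mostly right trials, giving a free drop on the right after the deflection for the first 10 to 20. Withdraw the left spout if necessary.

2. Restore both spouts with the right about 0.5 to 1 mm closer, then recentre over several days.

3. Alternate blocks, switching only after three to five correct responses.

4. Return to random trials, repeating the stimulus after each error and giving a free drop after three consecutive failures. Exclude these repeats from performance scores.

Throughout, let the first lick in the response window decide the trial, or they will learn to try left and then right. A 2 to 4 second timeout is enough.

Expect improvement within about a week, and move on when each side exceeds 70% for two days. If they use both spouts but stay at chance, check on video that both whiskers really move, and increase the deflection.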